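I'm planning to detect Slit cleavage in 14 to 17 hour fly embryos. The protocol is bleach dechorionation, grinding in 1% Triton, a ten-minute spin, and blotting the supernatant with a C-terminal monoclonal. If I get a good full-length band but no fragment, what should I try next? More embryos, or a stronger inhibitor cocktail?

Best answer: Both fixes assume that the fragment enters your supernatant. Parts of one protein can separate during extraction, with one staying in the debris. If Slit's C-terminal piece does that, you could spend weeks fighting degradation while throwing the fragment away.

Its absence alone won't tell you how much Slit is cut. Experience is mixed, for unknown reasons: it can be obvious around 80 kDa, or scarce until collagenase brings it out around 40 kDa. Check both positions, then probe for the 150 kDa N-terminal fragment.

If the C-terminal piece is still missing, blot a hot SDS extract of the pellet and test for matrix retention. Dissociate about 75 embryos in M3 medium, saving the medium to blot. To washed cells in 20 µL of PBS, add 2 µL of 10 mg/mL type VII collagenase. After 20 minutes at room temperature, spin and compare both fractions with an undigested control.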